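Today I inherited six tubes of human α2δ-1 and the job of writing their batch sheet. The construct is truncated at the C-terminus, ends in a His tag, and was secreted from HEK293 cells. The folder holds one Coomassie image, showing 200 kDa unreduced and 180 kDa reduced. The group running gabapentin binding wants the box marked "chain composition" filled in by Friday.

I am tempted to write "α2 plus δ", but mostly uncleaved protein of this type gives that same downward shift. Neither its direction nor its convenient size settles anything. I need to know whether the reduced main species keeps its tail and its mass.

The His tag is at the useful end. I will probe both conditions with anti-His, stopping the gel early enough to retain a 25 kDa product. Strong signal remaining at 180 kDa would indicate a single chain, while cleavage would move it to the small band.

Losing truncated δ would remove about 11 kDa plus its sugars. I will therefore book linear MALDI-TOF, using sinapinic acid, for two desalted aliquots, one untreated and one held overnight at 4 °C in 10 mM DTT. They must be compared with each other, because the sequence mass omits glycan. Incomplete reduction could hide a loss, so any conflict with the blot means repeating with denaturant.

For now I will enter both gel sizes and "probably mostly uncleaved, tests pending". Neither test will justify a precise percentage. Uncleaved protein still binds gabapentin, so the assays can proceed.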